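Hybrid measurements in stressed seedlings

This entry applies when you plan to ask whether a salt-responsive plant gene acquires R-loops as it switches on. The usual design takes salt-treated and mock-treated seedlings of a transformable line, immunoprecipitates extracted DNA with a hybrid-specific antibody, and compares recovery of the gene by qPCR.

Antibody pull-down (DRIP) can stay flat where crosslinked RNase H1 immunoprecipitation (R-ChIP) rises. This happens at heat-shocked yeast HSP104 and could extend to plants.

1. Run both assays with and without salt, because negative DRIP alone is inconclusive.
2. Give DRIP a positive locus and RNase H digestion to verify recovery and specificity.
3. Give R-ChIP empty vector for background and a tagged hybrid-binding mutant for nonspecific crosslinking.
4. Stay with DRIP if it shows a digestion-sensitive increase. Change your mind if only R-ChIP increases, beyond both controls, and use that instead.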